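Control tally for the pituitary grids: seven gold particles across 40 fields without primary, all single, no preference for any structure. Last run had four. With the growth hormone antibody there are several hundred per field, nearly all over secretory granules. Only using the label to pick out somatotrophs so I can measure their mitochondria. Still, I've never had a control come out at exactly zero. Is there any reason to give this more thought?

No, that is a clean control, and you can go ahead and measure. Seven particles in 40 fields is fewer than 0.2 per field, against several hundred with the antibody. Controls rarely reach zero because a little conjugate always sticks to the section, and four versus seven is ordinary counting variation. Background this low could not make another cell type look like a somatotroph.

Your effort is better spent on the sampling:

1. Set an identification rule before you start, such as gold over most of the granules in a cell profile, and skip profiles with too few granules to judge.
2. Choose cells by systematic random sampling, and identify them before inspecting their mitochondria, so that appearance doesn't influence selection.
3. Trace the cell boundary, since processes from neighboring cells can bring their own mitochondria into the field.
4. Measure at one calibrated magnification, and use the animal as the unit when comparing groups.

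Keep the usual no-primary grid in each run, and save this tally for your methods section.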